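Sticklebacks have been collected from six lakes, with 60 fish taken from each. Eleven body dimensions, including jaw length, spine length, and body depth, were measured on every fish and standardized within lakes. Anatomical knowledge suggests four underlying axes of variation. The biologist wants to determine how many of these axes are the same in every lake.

Suppose each fish's measurements sum 4−s universal patterns, s local patterns, and noise. For lake i, this gives

Xᵢ = GᵢCᵀ + HᵢBᵢᵀ + Eᵢ.

A single lake's PCA estimates a mixture of C and Bᵢ, perturbed by Eᵢ. Rotation cannot remove that perturbation, so congruence often falls below .95 although C is identical everywhere.

We therefore minimize Σ‖Eᵢ‖² with one C. Assume the scores Fᵢ = [Gᵢ, Hᵢ] are uncorrelated with unit variance, so FᵢᵀFᵢ = 60I. With loadings fixed, we must maximize trace(FᵢᵀXᵢ[C, Bᵢ]). The singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ yields Fᵢ = √60·UVᵀ. With scores fixed, least squares yields C = ΣXᵢᵀGᵢ/360 and Bᵢ = XᵢᵀHᵢ/60. Alternate to convergence, beginning with pooled components and their residuals.

Freeing a truly common column captures only noise, whereas freeing a local one captures structure. Hence fit s = 0 through 4 and find where explained variance levels off. The remaining 4−s axes are taken as shared.

Similar local axes can also be cheap to constrain, and accuracy with few lakes is uncertain, so check by simulation.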